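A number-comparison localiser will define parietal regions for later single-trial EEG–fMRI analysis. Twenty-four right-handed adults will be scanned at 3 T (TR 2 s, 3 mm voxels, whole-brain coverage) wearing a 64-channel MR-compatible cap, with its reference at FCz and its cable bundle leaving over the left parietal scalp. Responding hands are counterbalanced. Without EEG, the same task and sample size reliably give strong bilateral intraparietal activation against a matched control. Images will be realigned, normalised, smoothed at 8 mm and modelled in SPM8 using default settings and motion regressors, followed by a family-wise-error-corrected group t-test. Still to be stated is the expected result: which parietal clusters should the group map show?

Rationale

The task and sample size reliably produce bilateral intraparietal activation, and wearing a cap should not change how numbers are compared. Counterbalanced hands remove any systematic motor asymmetry. Any departure from the usual map would therefore most plausibly arise in imaging or analysis.

Electrodes disturb the static field, but with MR-compatible materials the distortion is largely confined to scalp and skull, and the FCz reference lies well in front of the target. Discomfort could increase movement, although realignment and motion regressors address this, and it would be unlikely to remove one hemisphere's response selectively.

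The cable bundle is the one asymmetric element. Dozens of closely gathered conductors can perturb radiofrequency transmission and reception, darkening the image beneath them to a greater depth. Moderate darkening alone should cost little statistical power, since after 8 mm smoothing much of the noise is physiological and falls along with the signal.

The default analysis, however, can turn darkening into absence. SPM8 estimates only voxels that stay above 80% of the global mean intensity in every volume, and the group test includes only voxels retained for every participant. Cortex usually clears this threshold comfortably, but sufficient shading in just one of 24 people removes that location for everyone. The bundle leaves from the same place each time, giving 24 chances to lose left parietal tissue. An untested region looks just like an inactive one on the thresholded map, so the result could be mistaken for right-lateralised number processing and carried into the single-trial analysis.

The expected result is a strong right intraparietal cluster, with high confidence, and a left cluster at substantial risk, perhaps even odds, of being clipped or missing under default settings despite bilateral activity. The plan is to replace the intensity threshold with an explicit anatomical brain mask, and to confirm left intraparietal coverage in the group mask before defining regions. With that change, clusters in both intraparietal sulci are likely, the left possibly somewhat weaker.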